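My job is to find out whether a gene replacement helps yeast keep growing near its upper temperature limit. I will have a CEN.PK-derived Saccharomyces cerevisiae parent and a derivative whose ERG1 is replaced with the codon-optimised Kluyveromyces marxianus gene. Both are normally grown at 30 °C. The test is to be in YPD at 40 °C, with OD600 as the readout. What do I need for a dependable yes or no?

An overnight result would have me saying no to a modification that works. In this background and medium at 40 °C, the replacement shows no detectable improvement in 24-hour density for two daily passages. It leads in the third and remains ahead through the seventh. Above all, then, I need to keep both strains growing in the heat for long enough.

I'll pick five single colonies of each strain and preculture them separately in YPD at 30 °C. That gives me ten independent cultures. From each I'll inoculate 20 mL of YPD to OD600 0.1, then shake the flasks at 200 rpm and 40 ± 0.5 °C. I won't raise the temperature to force a quicker answer, because 42 °C is lethal and the replacement shows no advantage there. I need a parent that is impaired but still growing.

Every 24 hours I'll record each flask's OD600 and use that culture to start a fresh flask at 0.1. The inoculum must come from the previous hot flask, since returning to a 30 °C starter would just repeat day one. The parent gets the same transfers, so that the strains always share a temperature history.

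On the first day I'll also take readings every 2 to 3 hours. The late lead might reflect a need to adapt, or the daily reading might conceal an early difference in speed. Neither explanation is proven, and these few extra readings will check whether the initial rates differ.

At each passage I'll compare the five engineered values with the five parental values using a two-sided Welch's t-test. Three passages are enough to expose this benefit, while seven let growth settle and show that it lasts.

I'll book the shaker for a full week, weekend included, and give my answer from the stabilised densities.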